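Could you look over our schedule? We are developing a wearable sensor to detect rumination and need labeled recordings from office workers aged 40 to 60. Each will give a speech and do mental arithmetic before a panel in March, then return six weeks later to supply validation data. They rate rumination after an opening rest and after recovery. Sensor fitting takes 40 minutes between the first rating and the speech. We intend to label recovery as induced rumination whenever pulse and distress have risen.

Pulse and distress are the customary checks, but both can climb at a repeat session where hardly anyone's rumination reliably exceeds its opening level. Your validation labels could therefore be wrong.

First, add a rumination rating after fitting, immediately before the stress task. Keep the opening rating too, and match its rest period to recovery. Around a third of habitual ruminators may end the return session reliably below their opening score, yet a decline during fitting could mask a real rise.

Second, compare recovery with each earlier rating, separately by session and trait rumination level. Divide each person's change by SD × √(2 × (1 − r)), using the baseline standard deviation and the questionnaire's reliability. Use the same divisor at both sessions. Label results above 1.96 as increases, those below −1.96 as decreases, and the rest as unchanged. Judge failure or reversal only after seeing both comparisons.

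Third, pilot both sessions, since the evidence comes mainly from young women in one laboratory. If repeat increases are scarce against both ratings, validate the sensor in newcomers.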